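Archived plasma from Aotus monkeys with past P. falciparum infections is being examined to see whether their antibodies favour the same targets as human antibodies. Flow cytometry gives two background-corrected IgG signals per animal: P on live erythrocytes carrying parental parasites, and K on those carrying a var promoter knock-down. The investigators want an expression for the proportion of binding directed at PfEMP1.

Write P = A + B, where A represents PfEMP1 binding and B everything else. Silencing appears incomplete, so K = L + B, with leftover PfEMP1 binding L possibly rivalling B. Thus P − K underestimates A by L.

Digesting intact knock-down cells with 10 µg/mL trypsin (15 minutes, 37 °C) removes sensitive PfEMP1 while reportedly preserving RIFINs, which 1 mg/mL cleaves. Their signal T approximates B, as does a matched SBP1 knockout's, giving **A/P ≈ (P − T)/P**.

Support is limited, so confirm that monkey IgG binding plateaus across 0, 5 and 10 µg/mL.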